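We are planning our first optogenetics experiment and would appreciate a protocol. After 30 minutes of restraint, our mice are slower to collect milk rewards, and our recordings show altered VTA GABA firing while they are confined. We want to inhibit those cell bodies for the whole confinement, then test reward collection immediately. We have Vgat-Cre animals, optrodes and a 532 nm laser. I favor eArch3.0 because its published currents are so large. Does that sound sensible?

I would use eNpHR3.0. At around 10 mW it can keep these neurons suppressed in awake mice for your entire half hour, whereas eArch3.0 may start wearing off before one minute has passed. Large currents in another preparation do not guarantee lasting inhibition in yours. Your mice could undergo most of the stress with little inhibition, giving you a false negative.

The reason for the difference is unsettled, the evidence is slim and not every lab finds the same, so do not skip the pilot.

1. Put about 0.5 µL of Cre-dependent AAV5-eNpHR3.0 into each side of the VTA. Leave a minimum of four weeks for expression.

2. Use 200 µm, 0.22 NA fibers and steady 532 nm light at about 10 mW. Match power and duration in a fluorophore-only group. Dimmer light heats less, but needs its own persistence check.

3. Screen pilot units with one-second pulses, leaving ten seconds between them. A unit qualifies when its decrease is larger than 95% of those generated by shuffling on and off bins. Passing says nothing about duration.

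4. Record those units through 30 illuminated minutes of restraint. Calculate the percentage remaining as 100 × rate with light / rate without light. Take the reference during restraint as well, or you will confound stress with inhibition. Use bins of a few seconds for the first minute, then switch to minutes, because a single average can mask a return of firing.

5. Test every bin against 100% with a one-sample test and Bonferroni correction. Look for comparable depth at the beginning and end. Firing need not reach zero, but movement back toward 100% indicates escape.

6. Keep recording into the milk test, when rebound or chloride loading could affect behavior.

Reduced 2–7 Hz accumbens power during restraint would be useful corroboration. Do not expect that reduction while mice explore a familiar cage.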